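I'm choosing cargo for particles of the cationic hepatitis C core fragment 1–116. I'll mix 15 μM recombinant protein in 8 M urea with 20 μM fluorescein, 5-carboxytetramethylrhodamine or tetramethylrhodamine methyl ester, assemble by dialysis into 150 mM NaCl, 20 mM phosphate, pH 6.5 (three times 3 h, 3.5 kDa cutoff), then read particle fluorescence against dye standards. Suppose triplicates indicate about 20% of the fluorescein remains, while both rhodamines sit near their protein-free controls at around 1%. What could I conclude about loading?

Each dye starts at 20 μM alongside unfolded protein. As the urea leaves, dye can escape through the membrane, stick to it, or stay with the protein. All three dyes are far below the cutoff, and the rhodamine controls near 1% show that dialysis clears molecules of this size well. Provided fluorescein's own control is similarly low, 20% retention represents about 4 μM held by protein.

Retained dye need not be inside particles. The roughly 13 kDa fragment stays in the bag whether assembled or not, along with anything bound to it. At about 0.2 mg/mL protein, particles would enclose well under 1% of the volume, so passive capture cannot explain 20%. Binding is needed, plausibly between anionic fluorescein and the arginine-rich protein. This is a reasonable route to loading, although the measurement does not locate the dye.

At the reading step, retained rhodamine could be dark, because tetramethylrhodamines are quenched by stacking and by contact with tryptophan. However, hiding fluorescein-like retention within about one percentage point of the control would require roughly 95% quenching for both dyes. Partial quenching could conceal a few percent, but is unlikely to reverse the ranking, especially for the cationic ester, which the protein should repel. Fluorescein's brightness also depends on binding and on pH near 6.5, so standards need the same buffer. Quenching or more alkaline standards would understate its retention, leaving its lead intact.

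The supported conclusion is that fluorescein is the best cargo of the three under these conditions, with about 20% apparent loading, or roughly one dye per four protein molecules if protein recovery is complete. Neither rhodamine shows detectable loading. The fluorescein is best described as associated with the particle preparation, since interior encapsulation would need separate evidence.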